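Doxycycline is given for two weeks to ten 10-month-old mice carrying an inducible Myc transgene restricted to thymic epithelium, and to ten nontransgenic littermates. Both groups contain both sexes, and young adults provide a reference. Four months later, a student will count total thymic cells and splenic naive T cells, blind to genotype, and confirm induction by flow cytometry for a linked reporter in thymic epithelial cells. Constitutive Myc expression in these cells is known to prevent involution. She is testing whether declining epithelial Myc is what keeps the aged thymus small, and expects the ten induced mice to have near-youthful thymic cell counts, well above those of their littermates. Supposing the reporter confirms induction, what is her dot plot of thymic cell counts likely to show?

Preventing involution isn't the same as reversing it, so my first worry is that old epithelium can't respond. But a ten-month thymus still has dividing epithelial cells and can regrow, and the marrow still supplies progenitors. Thymocytes turn over in about a month, so four months is ample to fill any new space. Doxycycline itself is covered by the littermates.

Could a two-week pulse have worn off? It could if expression needed continuous drug. But she reads the linked reporter at harvest, so a positive result implies a lasting switch, presumably recombination. Then Myc has been on for four months, and I'd expect growth.

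Why would that growth land at youthful size in all ten, though? The reporter shows that cells were switched on, but not how many were capable of sustained expansion. Much of the epithelium is differentiated and short-lived, so lasting growth probably depends on the fraction of a small progenitor pool caught during the pulse. That will differ between mice, and months of proliferation can turn those differences into large gaps in cell number. Even similar reporter percentages at harvest could hide this, since switched cells can outcompete their neighbours. Sex differences in involution should add more spread.

Would a ceiling pull the dots back together? Thymocyte numbers largely follow epithelial capacity, and the transgene escapes the normal decline in Myc, so nothing obvious stops growth at the young adult value. A strong responder could go straight past it.

So I'd expect the littermates to cluster low and the induced mice to have a higher mean but a very wide scatter, with some near the controls, some around the young reference and possibly some far above it. That would show that Myc can drive regrowth of an aged thymus, but she is unlikely to see ten dots gathered at the youthful level.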